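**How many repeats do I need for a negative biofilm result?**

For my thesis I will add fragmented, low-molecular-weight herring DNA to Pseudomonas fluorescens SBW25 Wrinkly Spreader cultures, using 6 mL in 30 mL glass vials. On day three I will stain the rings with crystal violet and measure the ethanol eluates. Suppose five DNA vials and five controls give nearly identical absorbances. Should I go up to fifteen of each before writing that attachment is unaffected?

**Best answer**

Most people would add replicates first, and that would give you a more precise version of the same misleading match. In three-day Wrinkly Spreader biofilms on glass, low-molecular-weight DNA increases the amount of dye that ethanol fails to remove, yet the ethanol reading stays close to the controls. The spectrophotometer sees only what is in solution. The difference stays on the vial wall, however many vials you run.

Spend an extra hour on the ten vials you already plan to use.

Begin as usual by washing them three times with water, staining with 0.05% w/v crystal violet for 2 minutes, and washing another three times. Add 5 mL of ethanol, shake gently for 1 hour, and measure the absorbance at 570 nm.

Then drain the vials and hold on to them. A purple ring is a free warning that dye remains, although seeing none does not establish that it all came off. **Put 5 mL of 10% v/v acetic acid into every vial, both DNA and control, leave it for 1 hour, and measure at 570 nm again.** The controls need this step too, because you are asking whether the residue differs between groups. It can be roughly twice as large with DNA.

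Make two comparisons, one between the groups' ethanol readings and one between their acid readings. Do not add the raw values, because absorbance varies with the solvent.

Extra residue could come from a denser ring of cells that releases dye slowly, or from DNA caught in the ring and binding the stain. You need an independent count of attached cells before writing that more cells attached.

Expect similar ethanol readings and a higher acid reading with DNA. Report both, and describe that result as increased dye retention in the DNA-grown biofilms.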